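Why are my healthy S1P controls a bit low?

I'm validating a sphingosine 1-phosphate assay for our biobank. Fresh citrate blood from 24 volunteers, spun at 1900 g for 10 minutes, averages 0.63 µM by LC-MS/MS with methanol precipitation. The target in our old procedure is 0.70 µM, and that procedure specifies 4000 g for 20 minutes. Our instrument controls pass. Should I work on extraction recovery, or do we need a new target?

Most people would blame recovery, reasoning that a softer spin leaves extra platelets and could only increase S1P. The flaw is that S1P need not keep dropping with force. Ten minutes at 1000–2000 g can already take out the big platelet contribution, while 20 minutes at 2000 g or beyond can nudge citrate plasma upward. Leakage from compressed red cells is suspected but unproven. Your gap could therefore be real, although experience varies from lab to lab and you should test it on your own bench.

Start with platelet counts from both procedures, because the explanation depends on them. For reasons still unclear, some labs retain lots of platelets at moderate settings. If yours does, give the separated plasma another 10 minutes at 15,000 g before it goes into the freezer. Always process immediately and stick to one setting.

With low counts confirmed, reading somewhat under the old target is what you would expect. You can pencil in 0.9 times the target, but that is guesswork, even though it happens to fit your numbers.

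Next, get the real factor by running each donor's fresh draw both ways. Compute d = ln(new/old) per donor. Your target becomes 0.70 × exp(mean(d)), and the factor's confidence interval is exp(mean(d) ± t × SE), where SE is the standard error of mean(d).

Then rule out look-alikes. Inconsistent correction for the nominal 10% citrate dilution could explain your entire gap. Also make sure that you use a co-eluting deuterated internal standard and calibrators in fatty-acid-free albumin.

If apolipoprotein M is available, look for a Spearman correlation with S1P of around 0.6. Elevated S1P with poor correlation suggests clotting or platelets in healthy donors, although kidney disease or sepsis can weaken the relationship anyway. This check won't detect the hard-spin increase.

Don't reuse the target for serum, and revalidate it for EDTA, delayed samples or abnormal blood counts.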